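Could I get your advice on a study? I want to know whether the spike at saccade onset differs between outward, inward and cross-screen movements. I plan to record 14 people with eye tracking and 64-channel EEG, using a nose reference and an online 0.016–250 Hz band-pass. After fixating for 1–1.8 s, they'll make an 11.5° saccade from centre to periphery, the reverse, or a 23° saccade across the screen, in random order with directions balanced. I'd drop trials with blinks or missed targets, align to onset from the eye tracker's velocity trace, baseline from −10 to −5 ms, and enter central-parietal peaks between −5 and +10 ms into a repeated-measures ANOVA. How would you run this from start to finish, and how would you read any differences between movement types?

I'd run it as planned and read reliable differences as differences in the eye muscles' activity at saccade onset. Expect a brief central-parietal positivity, with a negativity near the eyes.

Synchronise the tracker and EEG with shared triggers, sample both at 1 kHz or more, and calibrate across the full range of positions. Aim for roughly 100 clean trials per movement type, evenly split between left and right. Use one onset rule throughout, and skip ocular correction and heavy smoothing, which would remove the spike. Then average by person and condition, measure the peak in a preselected electrode cluster, and run the ANOVA with a sphericity correction and corrected paired comparisons.

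I did wonder about the high-pass filter, because inward and cross-screen trials follow an eye movement to the periphery, whose voltage offset will still be decaying. But 0.016 Hz gives a time constant of about 10 seconds. Even a generous 200 µV offset would drift at roughly 20 µV per second, and your peak comes at most 20 ms after the baseline. That is about 0.4 µV beside the eyes and much less at parietal sites, against a spike of several microvolts or more. Balancing directions shrinks it further, so the filter can stay as it is.

For interpretation, outward versus inward holds size constant, so a difference points to the eye's starting position and whether it moves towards or away from centre. Inward versus cross-screen holds starting position constant, so it tests the effect of making a larger movement. Outward versus cross-screen changes both and is best read through the other two. If inward and cross-screen spikes match and both exceed outward ones, for example, starting position matters more than size over this range. Report each paired difference with its confidence interval.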